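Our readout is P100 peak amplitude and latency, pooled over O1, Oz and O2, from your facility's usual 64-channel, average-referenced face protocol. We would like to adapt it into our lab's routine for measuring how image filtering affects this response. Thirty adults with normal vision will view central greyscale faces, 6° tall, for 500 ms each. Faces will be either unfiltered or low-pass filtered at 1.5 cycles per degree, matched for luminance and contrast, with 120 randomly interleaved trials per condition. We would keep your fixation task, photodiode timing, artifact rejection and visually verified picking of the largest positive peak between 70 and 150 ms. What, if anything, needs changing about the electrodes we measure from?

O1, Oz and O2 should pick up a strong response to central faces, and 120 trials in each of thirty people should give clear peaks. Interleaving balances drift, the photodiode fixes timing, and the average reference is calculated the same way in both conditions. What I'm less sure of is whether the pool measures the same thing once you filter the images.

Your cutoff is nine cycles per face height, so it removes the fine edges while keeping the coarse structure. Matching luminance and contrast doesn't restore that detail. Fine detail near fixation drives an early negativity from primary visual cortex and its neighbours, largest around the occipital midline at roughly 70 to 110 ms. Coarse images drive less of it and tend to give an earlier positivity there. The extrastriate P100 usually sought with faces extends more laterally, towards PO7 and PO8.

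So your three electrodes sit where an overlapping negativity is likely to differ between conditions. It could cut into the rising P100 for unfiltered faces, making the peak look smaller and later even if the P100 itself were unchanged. Whether that calls for different electrodes depends on whether either of your stimuli could make the negativity strong enough to swamp the positive peak. That would take an image dominated by fine detail, such as a high-pass face, though results with those differ between labs, and you have no such condition. Ordinary faces carry most of their contrast energy at low frequencies, and your filter keeps that part.

Of your two conditions, the unfiltered one contains more detail, and it is the very stimulus for which the protocol already measures a P100 at O1, Oz and O2. Low-pass filtering should, if anything, weaken the competing negativity. So I expect a clear positive peak at these sites in both conditions, and your visual verification would show if one were missing.

A modest change in overlap could still contribute to the difference you measure. But you are asking how filtering affects this scalp response, and that contribution is part of the answer. Moving the pool would change the readout and lose comparability with the facility's other face data.

Nothing about the electrodes needs changing. Keep O1, Oz and O2, pick peaks between 70 and 150 ms, and run the protocol as planned.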